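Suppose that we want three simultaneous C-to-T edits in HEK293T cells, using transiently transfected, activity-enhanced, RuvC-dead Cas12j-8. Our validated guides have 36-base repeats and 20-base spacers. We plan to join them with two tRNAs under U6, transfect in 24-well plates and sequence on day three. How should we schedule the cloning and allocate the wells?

The schedule depends on the construct, and this one includes parts that compensate for a defect seen with purified protein. A purified reaction shows what a protein can do alone, which may underestimate what happens in a cell.

Here the tRNAs stand in for RuvC, which Cas12j needs to process arrays in vitro. Scheduling around them commits us to about 140 bases that we probably don't need. On limited evidence, and by an unknown route, this editor works about as well in HEK293T cells from a plain three-spacer array as from single guides.

Schedule one cloning round for three repeat-spacer units without tRNAs or ribozymes, about 175 bases before cloning ends. Test the array, each single guide and their mixture, holding editor and total guide DNA constant. Triplicates take fifteen wells, plus background controls. Keep the array if it matches the mixture within replicate variation, and book further cloning only if it trails.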